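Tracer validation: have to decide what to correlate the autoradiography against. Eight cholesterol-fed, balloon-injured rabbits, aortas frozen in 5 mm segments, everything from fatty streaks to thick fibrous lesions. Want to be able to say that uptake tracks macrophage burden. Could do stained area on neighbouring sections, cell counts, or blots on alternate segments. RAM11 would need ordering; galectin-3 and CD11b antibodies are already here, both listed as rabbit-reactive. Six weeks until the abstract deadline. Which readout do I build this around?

I'll build it around RAM11-stained area on neighbouring sections and order the antibody today. It's the established rabbit macrophage marker. Galectin-3 tends to miss more macrophages as plaques advance, which could distort the correlation across your range of lesions. It also labels smooth muscle cells, and CD11b other myeloid cells. Blots lose spatial information, and crowded foam cells count poorly.

I'll cut adjacent 10 µm sections for autoradiography, RAM11 and H&E, titrating from about 1:50 on acetone-fixed spares. Then I'll compare uptake per area with percentage staining in matched regions, blinded, accounting for rabbit in a mixed model. Adjusting for intimal thickness checks that uptake isn't just following plaque bulk.

That leaves two weeks for delivery and optimisation, two for staining and two for analysis. If RAM11 is delayed, I'll use CD11b alongside smooth muscle actin, report it provisionally as CD11b-positive area, and stain spares with RAM11 before claiming macrophage burden.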